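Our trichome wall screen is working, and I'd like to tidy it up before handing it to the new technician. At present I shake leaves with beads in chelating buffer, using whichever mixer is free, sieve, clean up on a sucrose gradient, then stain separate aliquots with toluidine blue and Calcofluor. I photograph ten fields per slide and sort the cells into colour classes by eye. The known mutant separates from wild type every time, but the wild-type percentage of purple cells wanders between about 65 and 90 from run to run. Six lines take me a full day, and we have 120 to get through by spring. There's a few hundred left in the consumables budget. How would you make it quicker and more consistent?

I'd fix the mixing and staining time first. Vortexed Arabidopsis trichomes take up toluidine blue in minutes, probably because damage lets dye in, while gently stirred ones can need about an hour. With a short stain, changing mixers could easily explain your wandering percentage. Choose one mixer and fix the speed, time, bead mass, buffer volume and leaf mass, using plants of the same age. Keep total time in chelator constant too, because it loosens pectin. To confirm, split one wild-type harvest between two mixers, three tubes each, and stain them together.

Then stain wild type, the known mutant and a couple of other lines for 5, 30, 60 and 120 minutes. Adopt a time when the stained fraction has levelled off in all of them, so slow uptake won't pass for missing pectin.

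If it still wanders, look at the dye and scoring. Use one batch of dye, rechecking the timing if you change the recipe, rinse out the chelator first, and time the stain, wash and wait before imaging. Rescoring old photographs blind will show how much of the drift comes from your eye.

For speed, try dropping the gradient. Rinsing on a 100 µm strainer is usually clean enough for imaging, and letting the trichomes settle once or twice removes more fine debris. Stain in the strainers, moving them between wells of six-well plates so that a batch gets identical timing. Save Calcofluor for the hits, unless you're also after cellulose defects that toluidine blue might miss.

Lock the lamp, exposure and white balance, then use a Fiji macro to outline trichomes and measure their hue and intensity, counting unstained ones separately but keeping them in the total. A few low-power fields covering about 100 trichomes should do. Include wild type and the known mutant in every batch, score lines relative to them, and repeat any batch where they fail to separate.

Before handing over, compare the old and shortened methods on those controls in three runs, adding a subtle mutant if you have one. If debris confuses the macro, put the gradient back. Twelve lines a day is a reasonable target, giving ten screening days plus retests of hits on fresh plants. Spend the money on strainers, beads and a multi-tube holder for the chosen mixer, and leave the technician a one-page protocol with example photographs.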